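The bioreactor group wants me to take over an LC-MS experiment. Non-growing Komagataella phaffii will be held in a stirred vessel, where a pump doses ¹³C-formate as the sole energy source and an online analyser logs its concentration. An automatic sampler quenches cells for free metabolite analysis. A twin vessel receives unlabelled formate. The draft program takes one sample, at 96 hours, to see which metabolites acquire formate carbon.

I am moving the main sample to about 24 hours. Automatic dosing keeps tracer present, but cannot keep cells assimilating it. They probably run short of energy on formate alone, and old biomass carbon then replaces the label, so a 96-hour extract could understate incorporation.

From the log, I will calculate the concentration consumed between doses, divided by time and cell density, and trigger sampling sooner if it drops steeply. Evidence for the exact timing is slight, so I will keep the late draw to measure any loss.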